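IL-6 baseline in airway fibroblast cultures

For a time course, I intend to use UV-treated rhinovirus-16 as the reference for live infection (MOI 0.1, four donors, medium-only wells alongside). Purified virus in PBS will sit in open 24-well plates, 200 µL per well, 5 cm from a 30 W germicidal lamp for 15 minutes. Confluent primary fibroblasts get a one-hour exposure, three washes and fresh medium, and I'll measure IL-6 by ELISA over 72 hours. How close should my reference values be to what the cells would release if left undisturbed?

Let's imagine that we finish with a misleading baseline and work backwards. One route is virus surviving the lamp and replicating over 72 hours. But we have a layer only about a millimeter deep, in clear PBS, with no lid. At 5 cm, a rough estimate is a few milliwatts per square centimeter, giving a few joules per square centimeter in 15 minutes. Tens of millijoules normally cut picornavirus infectivity by several logs, so the lamp would have to underperform enormously.

Next we ask whether the dead inoculum could stimulate the cells. Capsids may still bind ICAM-1, and damaged RNA is still present. However, we are using MOI 0.1 for one hour and then washing three times, and without replication there is little double-stranded RNA to drive a sustained response. Purification removes most producer-cell cytokines, and PBS lacks the riboflavin and other medium components that generate peroxide under light. Any substantial effect would also show up against our medium-only wells.

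That leaves the step those wells cannot reveal if we handle them identically, which is the washing and feeding itself. Fibroblasts can release extra IL-6 after mechanical disturbance or fresh serum, and both controls would rise together. To spoil the reference, that pulse would have to rival days of constitutive secretion or mask the live-virus response. With gentle washes and an unchanged serum concentration, we would expect a modest, mostly early contribution, shared by the infected wells.

So we should expect the UV reference to sit close to the medium-only values, and to be a reasonable approximation of resting release over the same collection interval. It will not be zero or flat, because IL-6 accumulates, and donors may differ severalfold. A literally untouched well would also retain the IL-6 made before time zero. We can use the reference as planned, comparing within each donor and time point.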